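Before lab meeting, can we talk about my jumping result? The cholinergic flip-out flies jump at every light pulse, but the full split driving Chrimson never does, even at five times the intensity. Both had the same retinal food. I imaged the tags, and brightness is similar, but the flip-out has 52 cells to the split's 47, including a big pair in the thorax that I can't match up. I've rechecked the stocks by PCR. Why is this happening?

My best bet is that the big thoracic pair drives the jump. A flip-out can label cells outside its parent pattern, even with correct stocks and similar brightness, and extra light won't recruit cells without Chrimson. There may be many more than five extras, since only some of the split's 47 may be cholinergic, so compare positions and projections throughout. The cause is uncertain, but I'd consider three explanations, in this order.

1. The flip-out effector reveals extra cells. A different landing site or construct can pick up weak split activity, and designs ending in a constitutive driver preserve developmental expression. Both would pass your PCR. Use matched effectors, ideally the same UAS insertion with its stop cassette removed for the full pattern.

2. The effector expresses in that pair independently of the split. Test siblings lacking one hemidriver, and others lacking Flp to check for stop cassette leak. If either group jumps, change the effector insertion.

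3. Noncholinergic cells in the full split suppress jumping. This wouldn't explain the extra cells, so pursue it only if the difference survives with matched effectors.

The quickest check before lab meeting is to illuminate freshly decapitated flip-out flies. Continued jumping shows that the nerve cord is sufficient, although severed descending axons can still respond. Also see whether the pair sends axons to the jump muscle, since transient ChAT expression can flip glutamatergic motor neurons.

If it remains unclear, make sparse stochastic clones, score jumping individually and dissect each fly to see whether jumping tracks the pair. For now, I wouldn't present this as an effect of the split's cholinergic cells. Report each count with its genotype, and say that cells outside the split's pattern could be responsible.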